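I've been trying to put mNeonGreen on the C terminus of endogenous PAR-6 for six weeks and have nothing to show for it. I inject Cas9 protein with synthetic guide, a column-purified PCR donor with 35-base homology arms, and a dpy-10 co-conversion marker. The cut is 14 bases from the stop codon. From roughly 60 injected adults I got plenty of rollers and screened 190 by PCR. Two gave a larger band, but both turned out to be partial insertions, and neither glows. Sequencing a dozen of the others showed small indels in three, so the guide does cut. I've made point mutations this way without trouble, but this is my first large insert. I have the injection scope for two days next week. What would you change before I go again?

I'd keep the guide and change the donor preparation and screening.

1. Check the donor design today, in case you need primers. The edit must disrupt the guide site, and silent changes between the cut and insert discourage repair from finishing before it reaches the tag. Start that homology arm beyond the recoded stretch.

2. Melt the donor, which is my best bet for a large gain. Heat it to 95°C for two minutes, cool it stepwise to 4°C, and add it to preassembled RNP. Use about 25 ng/µl donor and 250 ng/µl Cas9 in the final mix.

3. On the second day, try arms of about 120 bases, or primers with 5′ SP9 modifications if they arrive in time.

4. Inject about 30 young adults each day and concentrate on the broods richest in rollers. Include nonrolling siblings, because large inserts often turn up in them.

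5. Screen by fluorescence on a compound scope after the F1s have laid, looking for anterior cortical signal in zygotes and apical signal in older embryos. Confirm with junction PCR, since flanking primers favor the short wild-type allele, then sequence the whole insert.

If that yields nothing, move to a self-excising cassette plasmid with 500 to 700 base arms, where hygromycin selection finds rare insertions for you.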